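Staining for the protein MYO7A is meant to show how many hair cells survive in cultured inner ear tissue. High doses of cisplatin nearly erase the stain, probably by blocking protein synthesis, although the cells remain. Counting actin bundles above intact nuclei recovers them. Wherever treatment can deplete a marker, its absence need not mean that the cell is gone.

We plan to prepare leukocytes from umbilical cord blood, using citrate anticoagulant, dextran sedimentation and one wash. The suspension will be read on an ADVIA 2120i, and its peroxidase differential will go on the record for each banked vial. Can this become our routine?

This record also depends on a marker surviving a treatment. Sedimentation takes the place of cisplatin, and myeloperoxidase that of MYO7A. Faded neutrophils would make the vials look poor in neutrophils and rich in monocytes. Hair cells regain their marker after washout, but we cannot expect washing to restore a secreted enzyme.

On the ADVIA 120, even gently isolated neutrophils release enough myeloperoxidase for some to enter the monocyte gate. Suspect the same with this related instrument and cord blood, and amend the routine.

1. Run the whole blood before adding dextran.
2. Take the suspension's total from the nuclear baso channel, correcting each sample for nucleated red cells, which are common in cord blood.
3. Compare the plots. A leftward peroxidase shift with an unchanged baso pattern would indicate enzyme release.
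4. Record composition from a stained cytospin or lineage-marker flow cytometry.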